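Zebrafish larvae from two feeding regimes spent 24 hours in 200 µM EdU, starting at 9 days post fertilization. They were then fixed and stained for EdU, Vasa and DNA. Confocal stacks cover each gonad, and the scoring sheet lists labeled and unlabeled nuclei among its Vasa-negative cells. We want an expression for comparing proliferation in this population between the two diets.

Use the ordinary EdU labeling index, calculated separately for each gonad. It follows from how the signal arises.

A nucleus becomes labeled when it incorporates EdU while copying its DNA, and its daughters inherit the label. Among N scored cells, the L labeled ones therefore replicated DNA during the bath or descend from cells that did. Dividing by N allows for gonad size:

Labeling index = 100 × L / N.

This reasoning requires that replicating cells actually acquire label. That can fail in zebrafish germ cells at about 8–13 days, which may multiply yet stay blank beside well-labeled soma. Those cells call for phospho-histone H3 staining. Laboratories differ on this, so check labeling against rising wild-type germ cell counts if you ever extend the analysis to them.

Here, however, the scored cells are Vasa-negative. They are gonadal soma, which labels readily by immersion, so the derivation holds. Count each nucleus once, apply one threshold throughout, and compare diets with tanks as replicates. Report the result as cumulative labeling over 24 hours.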